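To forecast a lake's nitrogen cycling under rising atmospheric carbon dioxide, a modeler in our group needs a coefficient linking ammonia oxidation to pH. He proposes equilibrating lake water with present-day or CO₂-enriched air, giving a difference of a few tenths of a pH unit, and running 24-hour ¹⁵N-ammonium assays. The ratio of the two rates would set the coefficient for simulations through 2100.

The natural first move is to calculate both rates from the label fraction at time zero and hand their ratio to the model. That could build a measurement effect into every simulated year. In a lake whose ammonia oxidizers are mainly bacteria, this calculation puts rates 10–15% lower at pH 7.2 than at 7.5, whereas ¹⁵NO₂⁻ isotope dilution shows no loss. How widely that holds is unknown, but his comparison is similar enough to warrant checking.

He should measure ammonium concentration and ¹⁵N fraction at zero and 24 hours under both atmospheres. Any unlabeled ammonium released meanwhile lowers the fraction, and unequal lowering does not cancel in a ratio or average out across replicates.

The correction to try first is R × f₀/fₘ, where R is the original rate, f₀ is the starting fraction and fₘ is that treatment's mean, estimated by averaging the endpoints.

If corrected rates no longer differ, these assays give him no grounds for an inhibition term. If they still differ, he should verify the effect on another sampling trip and then fit the coefficient to the corrected rates.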